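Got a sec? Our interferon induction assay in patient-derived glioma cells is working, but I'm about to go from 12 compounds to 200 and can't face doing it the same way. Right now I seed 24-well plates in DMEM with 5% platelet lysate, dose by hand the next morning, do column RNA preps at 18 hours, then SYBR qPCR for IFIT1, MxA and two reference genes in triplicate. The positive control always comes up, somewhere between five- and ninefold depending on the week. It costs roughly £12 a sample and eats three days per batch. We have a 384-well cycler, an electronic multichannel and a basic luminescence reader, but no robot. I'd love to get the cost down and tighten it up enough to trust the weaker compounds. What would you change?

I'd move to 96-well plates and direct lysis RT-qPCR, dropping the columns.

- Check the medium first. Platelet lysate can activate interferon signalling in glioblastoma cells, even at 2.5%, which could hide weak hits. Lines may differ, so compare vehicle delta Ct and induction after two or three passages in 10% FBS or your cells' serum-free option. Switch if the baseline drops, otherwise keep lysate. Reserve one batch either way.
- Seed about 10,000 cells per well and dose by multichannel from a master plate, with matched DMSO.
- Run 5 to 10 µl one-step reactions in 384 wells, duplexing IFIT1 with one reference using probes. Choose duplicate cultures over qPCR triplicates.
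- Include eight vehicle and eight positive wells per plate, aiming for Z' above 0.5 on delta Ct.

Pilot with your existing 12 compounds, then confirm hits without lysate by dose response, MxA and viability. For repeated screens, an ISRE luciferase line is cheaper, if your cells tolerate transduction.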